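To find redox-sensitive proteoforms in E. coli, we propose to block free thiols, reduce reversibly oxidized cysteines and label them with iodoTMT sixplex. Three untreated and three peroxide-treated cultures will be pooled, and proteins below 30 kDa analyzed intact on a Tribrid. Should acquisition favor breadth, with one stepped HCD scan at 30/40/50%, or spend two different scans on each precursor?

A colleague's assessment: Breadth is useful only if the step that recognizes a molecule also makes it measurable. If measurement requires harsher conditions, blanks accumulate behind confident identifications and can pass for real absences. Here an empty control channel could be read as a fully reduced cysteine when its reporter was simply too faint.

Intact proteoforms release iodoTMT reporters inefficiently at sequencing energies. The stepped scan may complete only a quarter of labeled identifications, even while giving credible ratios. Spend the two scans, using CID at 25% for identity and HCD at 80% for reporters. This roughly doubles the yield in fully labeled lysate, yet leaves about 40% incomplete. Because you tag only oxidized cysteines, yours may fare worse, so measure completeness in a pilot and report ratios only where all six reporters appear.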